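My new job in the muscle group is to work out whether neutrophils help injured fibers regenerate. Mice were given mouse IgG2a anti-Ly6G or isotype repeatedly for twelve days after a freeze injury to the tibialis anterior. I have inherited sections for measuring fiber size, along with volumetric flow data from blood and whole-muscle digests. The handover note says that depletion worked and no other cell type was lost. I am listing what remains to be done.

Data like these come from dosing a whole animal, which can respond with extra monocytes even as its neutrophils vanish. That could change repair, and a check for losses would miss it. The thin evidence comes from skin, so I must look in muscle myself. I will gate without Ly6G and compare absolute monocytes per microliter and per muscle against isotype, using ratios with confidence intervals. If they are up, I will request a repeat with the weaker rat 1A8 and its isotype, verifying substantial neutrophil loss and unchanged monocytes before interpreting fiber size.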